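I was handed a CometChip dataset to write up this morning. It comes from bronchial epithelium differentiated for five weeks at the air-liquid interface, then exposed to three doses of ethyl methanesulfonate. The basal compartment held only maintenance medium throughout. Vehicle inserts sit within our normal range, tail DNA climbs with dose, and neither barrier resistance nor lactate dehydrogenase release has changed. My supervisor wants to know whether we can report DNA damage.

Could the protocol have distorted my baseline? In differentiated airway tissue, that happens when repair is trapped with the monolayer recipe of 1 mM hydroxyurea and 10 µM cytarabine. Those amounts raise damage in vehicle controls. If I were looking for bulky adducts, I would titrate them downward around 0.25 mM and 2.5 µM.

These inserts sat over plain maintenance medium, however, so there is no inhibitor background to remove. I also have no reason to repeat the work with trapping, since ethyl methanesulfonate produces breaks and alkali-labile sites that the alkaline assay detects unaided.

The ordinary analysis will do. I will take the median percent tail DNA for each insert, treat inserts as the replicates, compare each dose with the concurrent vehicle and test for a trend. I will put the resistance and enzyme release readings alongside, because they argue against cell death as the source of the tails. If the statistics support the rise, I will report dose-related DNA damage without detectable cytotoxicity under these conditions.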